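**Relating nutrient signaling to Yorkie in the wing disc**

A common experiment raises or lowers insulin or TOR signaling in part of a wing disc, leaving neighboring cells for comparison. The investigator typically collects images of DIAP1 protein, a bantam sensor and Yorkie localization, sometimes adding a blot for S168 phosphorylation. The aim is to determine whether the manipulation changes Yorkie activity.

Base the judgment on transcription, because these measurements can mislead in either direction. High TOR reduces DIAP1 and bantam activity without detectably reducing Yorkie activity. Since both products oppose apoptosis, they may fall together for reasons unrelated to Yorkie. Low TOR makes pouch Yorkie more nuclear and less phosphorylated, although target binding and expression decrease.

Measure fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer, verifying their sensitivity by Yorkie knockdown. Used alone, ex-lacZ can miss TOR inhibition at 25°C. Loss of DIAP1 protein with unchanged reporters suggests that Yorkie has been bypassed.

Resolve disagreements by chromatin immunoprecipitation from 150–200 discs per genotype, including IgG, unrelated-locus and Yorkie-knockdown controls. Normal enrichment at diap1 is only two- to threefold. Under high TOR, also stain for active caspase, since death can mask growth.

Conclude that Yorkie activity is reduced when its reporters decline, preferably with reduced occupancy and stable unrelated genes. The evidence for Yorkie independence is limited and largely negative, which makes the knockdown control essential in each new experiment.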